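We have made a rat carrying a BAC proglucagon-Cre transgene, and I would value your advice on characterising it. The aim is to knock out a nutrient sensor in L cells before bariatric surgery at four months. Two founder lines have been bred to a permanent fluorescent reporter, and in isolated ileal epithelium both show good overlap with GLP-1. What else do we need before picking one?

You need intact sections, because isolating epithelium discards the compartment most likely to change your decision. In mice, this type of driver also recombines in hormone-free mesenchymal cells within villi. They arise after birth and seem capable of causing polyps when they lose a tumour suppressor. I cannot say whether rats share the pattern, so check both lines.

1. Take four-month-old gut, including the first part of the duodenum.
2. Label GLP-1, vimentin and α-smooth muscle actin. A panel of endocrine, nerve and blood-cell markers cannot identify mesenchyme.
3. Survey many villi, making the lamina propria a primary readout alongside the epithelium. Use confocal stacks to confirm that fluorescent spindle cells lie in the core and lack GLP-1.
4. Count fluorescent GLP-1 cells per rat and segment. Their share of all GLP-1 cells gives coverage, and their share of all fluorescent cells gives specificity.
5. Wherever cores fluoresce, assay sensor expression and floxed-allele recombination in stroma and epithelium separately.

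Favour good coverage with little stromal labelling. Changing founders may not remove it, since in mice it is unlikely to reflect the insertion site.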